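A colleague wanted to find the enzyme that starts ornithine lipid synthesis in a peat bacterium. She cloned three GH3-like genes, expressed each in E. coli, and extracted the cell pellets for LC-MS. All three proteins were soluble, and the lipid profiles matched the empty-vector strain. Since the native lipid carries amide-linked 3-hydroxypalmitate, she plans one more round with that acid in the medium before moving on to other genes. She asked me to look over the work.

Keep all three candidates. An active GH3-like enzyme can make nothing detectable in living E. coli, possibly because free fatty acid is scarce, and fed acids become acyl-CoA. Instead, incubate crude lysates at pH 8 with 5–10 mM ATP, 10 mM MgCl₂, ornithine and fatty acid sonicated with Triton X-100. Extract after an hour at 30°C. Run palmitate and 3-hydroxypalmitate separately, because the acid matching the native lipid can give a far weaker signal. That preference rests on one enzyme, so compare both yourself, with empty-vector and no-ATP controls.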